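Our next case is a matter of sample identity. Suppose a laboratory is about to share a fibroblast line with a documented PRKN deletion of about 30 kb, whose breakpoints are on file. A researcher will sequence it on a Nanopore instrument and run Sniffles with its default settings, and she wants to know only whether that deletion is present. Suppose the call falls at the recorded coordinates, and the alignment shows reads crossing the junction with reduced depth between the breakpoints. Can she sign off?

She can, and it helps to see what would have stopped her. At PRKN, Sniffles 2.2 on default settings can report one large deletion while its coverage filter throws away a bigger one on the other chromosome. Someone with two damaged copies then passes for a carrier. So if she were working out a complete genotype, she would run the caller again with `--long-del-coverage 1.5 --long-dup-coverage 1.1` and account for every clear change in depth across the gene. If she were looking for a large gain, she would turn to optical mapping, since gains can escape both runs.

But look at what she is asking. She wants to know whether one particular deletion is there. The failure I have described removes a real variant from the output, and hers is in the output, in the right place, with junction reads and depth to support it. Nothing she might find on the other allele would change that answer. She accepts the default call, records the 30 kb deletion as confirmed, and ships the cells.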